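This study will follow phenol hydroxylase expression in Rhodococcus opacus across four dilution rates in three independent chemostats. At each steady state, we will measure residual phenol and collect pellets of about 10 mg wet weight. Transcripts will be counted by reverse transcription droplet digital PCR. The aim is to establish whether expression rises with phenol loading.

Counts from a hurried extraction could mistake damaged RNA for low expression, since steel beads and lysozyme followed by TRIzol both usually fail with this genus. We will therefore digest each pellet in 100 µL of detergent-free lysozyme at 40 mg/mL for one hour at 37 °C, then purify on a silica column. This dose reliably opens the cells despite their mycolic acids. Only DNase-treated samples with distinct ribosomal bands will enter the analysis. Because transcript stability during digestion is unknown, small differences will require confirmation against cells stabilized at harvest.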